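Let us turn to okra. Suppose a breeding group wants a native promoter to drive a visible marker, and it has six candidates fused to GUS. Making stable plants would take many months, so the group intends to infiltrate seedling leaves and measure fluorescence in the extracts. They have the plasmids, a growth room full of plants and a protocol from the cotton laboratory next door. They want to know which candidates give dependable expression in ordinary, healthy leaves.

A transient GUS reading reflects the promoter, how well the bacterium delivers DNA to that host, and how the host reacts to infection. Changing the Agrobacterium strain can alter the last two enormously.

In upland cotton cotyledons, LBA4404 gives on the order of ten times the activity of GV3101 and four times that of EHA105, making it the first choice for faint signals. It also provokes more wound-responsive transcription, so EHA105 with 0.01% Tween 20 is the compromise when stress matters. Those ratios have little replication behind them, and in other species LBA4404 can give almost nothing. Copying the neighbors could therefore make good okra promoters look useless.

So first, put one reference promoter and a promoterless control into all three strains. Use GUS with an intron so that bacteria cannot contribute reporter enzyme.

Second, bring each culture to OD600 0.8–1.0 in half-strength MS at pH 5.8, with 3% sucrose and 165 µM acetosyringone. Give it a short degassing, add 0.01% Tween 20, and inoculate uniformly. This is a cotton recipe developed for EHA105, so confirm that it suits okra. Hold 0.03–0.05% Silwet L-77 in reserve, since its extra signal comes with extra wound response.

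Third, measure both outcomes in at least three separate seedlings per treatment. Net activity is 4-MU per minute per milligram of protein, minus the matching promoterless control. For stress, run qRT-PCR on a validated okra wound marker and reference gene, filling the roles of cotton's GhWRKY40 and GhUBQ7. Calculate 2^(−ΔΔCt) relative to untreated plants.

Fourth, select one strain with adequate signal and tolerable stress. Sample a strong and a weak candidate on days three through five, and keep the day when the weak one stands out best in healthy leaves.

Finally, run all six that way. If the winner carries defense motifs such as W-boxes, confirm it under gentler conditions.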